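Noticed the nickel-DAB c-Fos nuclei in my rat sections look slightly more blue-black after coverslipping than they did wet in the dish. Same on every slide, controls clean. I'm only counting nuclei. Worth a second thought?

No, that's normal. Nickel-DAB is meant to be blue-black, and its shade shifts a little once clearing and mounting make the tissue more transparent. With the same appearance on every slide and clean controls, you can go ahead and count. If you use an automatic threshold, set it on the coverslipped slides and keep the imaging settings the same throughout.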